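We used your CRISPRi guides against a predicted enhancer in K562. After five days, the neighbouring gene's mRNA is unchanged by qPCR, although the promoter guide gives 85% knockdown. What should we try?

Check first whether the enhancer was actually silenced. Your promoter control shows that CRISPRi works, but individual enhancer guides often fail.

1. Measure enhancer RNA or H3K27ac against a non-targeting control. If unchanged, try four to six guides across the K562 accessibility summit, ideally with ZIM3 KRAB for stronger repression.
2. You may be missing a small effect, since a 20% drop is only about 0.3 cycles. Select guide-positive cells and repeat at day 10 with three or four biological replicates, adding intronic primers in case the mRNA is stable.
3. The target may be another gene, so check ABC predictions and test expressed genes within about 500 kb.

If the enhancer is silenced and nothing changes, it may be redundant or inactive in K562. Target it together with nearby enhancers, or delete it with paired guides. If the gene has alternative 3′ UTRs, also measure the ratio of long-isoform to total mRNA in your cDNA, since some enhancers may shift polyadenylation site choice without changing the total.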